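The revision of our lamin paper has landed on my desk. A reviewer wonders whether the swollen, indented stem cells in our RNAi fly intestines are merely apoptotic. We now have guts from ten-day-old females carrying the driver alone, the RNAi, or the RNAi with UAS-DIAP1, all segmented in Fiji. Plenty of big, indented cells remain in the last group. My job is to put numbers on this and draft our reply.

Before drafting anything, I must cross the driver to UAS-DIAP1 alone and raise those flies beside the other three genotypes. DIAP1 can increase stem cell area even when cell number stays unchanged, so our remaining big cells could be its doing. I can argue for apoptosis-independent swelling only if RNAi plus DIAP1 exceeds this new baseline. If they look alike, I will tell the reviewer that the size result is inconclusive.

The indentations are no separate proof, because large cells of any genotype tend to have more folded outlines. I will plot Fiji's circularity (4π × area/perimeter²) against area and, if it falls with size, select a band where the genotypes have comparable areas. Aspect ratio will flag cells that are merely elongated.

Once I have confirmed that DIAP1 reduces cell loss, I will compare gut medians within that band by Mann–Whitney tests. The combination versus DIAP1 alone addresses persistence, and versus RNAi alone addresses rescue. Our reply will include cell counts, alternative bands and the unfiltered comparison.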